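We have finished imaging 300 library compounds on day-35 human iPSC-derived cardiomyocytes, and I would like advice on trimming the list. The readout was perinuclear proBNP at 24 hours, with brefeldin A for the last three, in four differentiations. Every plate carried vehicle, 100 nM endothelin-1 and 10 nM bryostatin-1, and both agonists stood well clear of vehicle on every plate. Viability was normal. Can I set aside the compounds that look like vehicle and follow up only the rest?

Yes, you can triage on these images. The time to worry is when an assay in human stem cell-derived cardiomyocytes has shown only that it can see a powerful stimulus such as endothelin-1. Compounds that lift NPPA or NPPB mRNA a few times over baseline may then look like vehicle, and every negative needs qPCR. Your bryostatin-1 wells answer that concern. It is a moderate agonist, and your staining picked it up on every plate, so the assay has the sensitivity this decision requires.

Proceed as you intended. Average the technical replicates, express each compound relative to vehicle on its own plate, and treat the four differentiations as your independent observations. Choose the hit cutoff from the spread of the vehicle wells. Set aside compounds whose upper confidence limit is below it, repeat those whose interval straddles it, and move the hits into your usual confirmation work.

In the report, describe the hits as inducing proBNP at the dose tested. Whether they also make cells bigger is a separate measurement.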